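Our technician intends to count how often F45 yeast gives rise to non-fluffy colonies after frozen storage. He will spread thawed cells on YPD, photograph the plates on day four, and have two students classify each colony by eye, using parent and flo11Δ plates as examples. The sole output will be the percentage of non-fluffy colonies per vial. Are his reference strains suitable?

Yes, they are. The choice of smooth strain becomes important when expression changes are being assigned to smoothness. For that purpose F45 needs cis3Δ, which loses the fluffy structure with much less transcriptional change than flo11Δ. Here the students will only judge appearance, and flo11Δ reliably shows them a non-fluffy colony. Its expression profile has no bearing on the count. He should grow the two reference plates alongside the thawed samples and score them as proposed.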